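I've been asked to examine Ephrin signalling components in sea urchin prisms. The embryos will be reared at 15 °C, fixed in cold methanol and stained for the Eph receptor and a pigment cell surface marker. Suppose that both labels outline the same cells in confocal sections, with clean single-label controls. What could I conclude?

I'd be locating membrane proteins after a solvent treatment, which makes me pause. Preservation can destroy fine structures and leave a believable pattern on whatever remains. Ephrin itself suffers this way: methanol and routine formaldehyde lose the basal cytonemes that carry most of its signal, although the ectoderm still stains. Keeping those projections takes 20 minutes in PEM fixative.

For that to mislead me, though, the staining I need would have to be something that methanol fails to preserve. My targets are the receptor and the pigment cell marker, and methanol is known to work for both in these embryos. I'm not mapping the ligand.

I could therefore conclude that pigment cells carry Eph at this stage, though not that the receptor is active. I'll use methanol as planned and score the double-labelled cells.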